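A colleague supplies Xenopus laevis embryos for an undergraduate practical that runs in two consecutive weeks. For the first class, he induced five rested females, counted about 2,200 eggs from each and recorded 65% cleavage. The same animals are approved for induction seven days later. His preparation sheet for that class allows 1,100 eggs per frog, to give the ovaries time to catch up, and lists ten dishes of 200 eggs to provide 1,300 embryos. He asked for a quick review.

The sheet makes its allowance in the wrong place. Oocytes do take weeks to grow, but the ovary carries a stock at all stages, and each frog can be expected to lay around 2,200 eggs again. The assumption to question is that 65% will still cleave.

For a seven-day repeat, he should budget for about two-thirds of the original proportion: 0.65 × 65% is roughly 42%. His ten dishes would then provide about 850 embryos, leaving a third of the class without material. Dividing the target of 1,300 by 0.42 gives about 3,100 eggs, so he should set out sixteen dishes. Five females should fill these comfortably.

Each dish should hold one mother's eggs, so that a failed clutch is easy to discard. He should also inspect them early enough to fertilise replacements.

The lower cleavage is a precaution based on limited evidence, whereas the maintained clutch size is better supported. After several runs of the practical, he can substitute his own ratio of mean second-week to mean first-week cleavage.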